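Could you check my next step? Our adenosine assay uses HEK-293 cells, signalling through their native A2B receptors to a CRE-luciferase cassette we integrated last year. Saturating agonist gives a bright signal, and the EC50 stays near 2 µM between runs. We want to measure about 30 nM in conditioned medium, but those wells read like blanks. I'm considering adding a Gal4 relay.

Trying the relay is reasonable. I would postpone it if your EC50 came from transiently transfected receptor, since that format can make a sensor look far less sensitive than a selected stable pool would. Your receptor is endogenous and your reporter is chromosomal, so uneven plasmid uptake cannot explain the shortfall.

Build the relay and run full adenosine curves beside the parent line in your sample medium. Keep it if doses around 30 nM give graded readings more than three standard deviations above the blank mean, and confirm that an A2B antagonist blocks them.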